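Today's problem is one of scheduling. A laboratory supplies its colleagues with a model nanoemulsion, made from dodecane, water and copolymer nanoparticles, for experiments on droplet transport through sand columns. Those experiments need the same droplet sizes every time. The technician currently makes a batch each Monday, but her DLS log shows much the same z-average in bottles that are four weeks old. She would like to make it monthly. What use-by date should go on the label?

Most of us would plot z-average against age and accept the whole flat stretch, but that line can stay flat while the emulsion coarsens. DLS sees every size at once. Her colleagues could be loading a growing population of large droplets onto their columns with no warning from the average.

So base the date on the whole distribution. Have her test replicate batches, fresh and then weekly, in an analytical centrifuge, where bigger droplets cream faster and separate from the rest. Each velocity v gives a diameter through d = √[18ηv/(Δρa)], with η the water's viscosity, Δρ the density difference and a the centrifugal acceleration.

Now superimpose the volume-weighted cumulative curves. Watch the standard deviation particularly, because it may move more than the mean, and look for a coarse tail. Judge changes against replicate scatter, and label the bottles with the last age that meets the columns' size tolerance.

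Might a month be fine? Yes, since a flat average need not conceal growth. But if her logged polydispersities are clearly climbing, she already has evidence of broadening.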